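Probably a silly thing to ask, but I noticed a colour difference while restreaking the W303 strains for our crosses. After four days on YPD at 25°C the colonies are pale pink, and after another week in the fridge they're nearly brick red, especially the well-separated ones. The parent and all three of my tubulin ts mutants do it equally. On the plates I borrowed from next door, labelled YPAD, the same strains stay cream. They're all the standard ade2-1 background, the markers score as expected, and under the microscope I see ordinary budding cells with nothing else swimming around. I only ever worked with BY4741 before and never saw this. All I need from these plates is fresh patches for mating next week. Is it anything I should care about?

No, nothing is wrong, and those colonies are fine for mating. This is the normal colour of ade2-1 strains. Once they use up the adenine in YPD, they switch on their own adenine pathway, which is blocked at Ade2, and the intermediate that builds up becomes a red pigment in the vacuole. The colour deepens with age and air, even in the fridge, and is usually strongest in large, well-separated colonies. YPAD is just YPD with extra adenine, which keeps the pathway off. BY4741 is ADE2, so you would never have seen it there.

For next week, patch from either set of plates a day or two before you need them and grow at 25°C. I'd use YPAD, since ade2 strains grow a little better on it. To make your own, add about 40 mg/L adenine sulfate to YPD, or up to 100 mg/L if they still turn pink. Plain YPD will also do. Mix the fresh patches and give them four to six hours or overnight at 25°C before selecting diploids. Make sure the selection plates contain adenine, because a diploid from two ade2-1 parents still needs it.

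When picking from YPD, choose a typical red colony and pass over the occasional white one. Small whites are usually petites, which won't grow on glycerol, while normal-sized whites have generally reverted, gained a suppressor or picked up a mutation earlier in the adenine pathway. YPAD hides that difference, so your red plates are actually the handier ones to pick from. I'd also patch the tubulin mutants from recent streaks rather than keeping them going in the fridge for weeks, as some tubulin alleles are cold sensitive too.

The pigment only really becomes a nuisance if you go on to image spindles, because it makes the vacuole fluoresce. For that, grow the cells with extra adenine and keep them in log phase.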